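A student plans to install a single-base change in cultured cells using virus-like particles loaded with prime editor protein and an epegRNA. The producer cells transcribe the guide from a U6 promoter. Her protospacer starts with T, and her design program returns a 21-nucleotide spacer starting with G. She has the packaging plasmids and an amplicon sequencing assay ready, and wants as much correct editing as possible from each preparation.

**1. Should she accept the program's spacer?**

She should keep it only as a comparator. The program prepended G to help transcription, but with particle delivery that can lower editing about three- to fivefold at some sites. The guide tends to be limiting, the overhang probably weakens its loading, and recipient cells make no replacement.

**2. What should she build instead?**

She should start with the exact 20 nucleotides upstream of the PAM, including the initial T. Ideally, she also builds G followed by positions 2–20. She must confirm that neither the vector nor the cloning overhang puts the extra base back.

**3. How does she pick the winner?**

She tests them, because the evidence covers few targets and neither short design always wins. She produces and concentrates all three in parallel, applies replicated series of matched particle doses, and sequences about three days later. Efficiency is the number of correctly edited, indel-free reads divided by all aligned reads. She compares below saturation, since a plateau can hide differences in potency.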